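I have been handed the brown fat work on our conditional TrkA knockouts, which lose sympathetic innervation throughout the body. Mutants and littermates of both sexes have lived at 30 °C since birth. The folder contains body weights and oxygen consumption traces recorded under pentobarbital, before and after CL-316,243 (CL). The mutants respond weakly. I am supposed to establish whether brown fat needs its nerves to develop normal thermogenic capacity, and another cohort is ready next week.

These traces arise when CL stimulates adipocyte β3 receptors and the heart and lungs supply the extra oxygen. The drug bypasses the nerves to fat, but delivery still has to keep up. Pentobarbital depresses circulation and breathing, and my mutants probably cannot compensate. I could therefore see a large deficit with normal fat, and neither equal dosing nor saline controls would remove that bias.

So my primary measurement must be in awake mice. Warm rearing has already dealt with unequal cold recruitment.

I will weigh each mouse, place it alone in a metabolic cage at 33 °C, and record about 90 minutes of acclimation. Next I will inject saline to capture its handling response, then wait for a settling interval chosen from pilot traces and shared by all groups. Then I will give CL subcutaneously at 1 mg/kg and record for about three hours.

Induced energy expenditure (EE) will be the mean over roughly 40–180 minutes minus the settled baseline, provided that this common window excludes both injection spikes. I will fit `induced EE ~ genotype * sex + body mass`, compare genotypes within each sex, and check whether activity explains any difference.

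Before blaming the fat, I need to take the circulation away. I will digest fresh brown fat with collagenase and read steady oxygen consumption at baseline, then after successive additions of 1.25 µM CL, 1 µM oligomycin, and 10 µM FCCP. Genotypes will run side by side, then again with chambers swapped. I will report basal and basal-normalized rates. Since normalized rates only describe responsiveness, I also need depot mass, UCP1, and respiratory chain proteins.

Evidence for the anesthetic bias is thin, and its circulatory explanation is untested, so I should not assume the whole gap will close. If some remains while the tissue is normal, I will look outside brown fat.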